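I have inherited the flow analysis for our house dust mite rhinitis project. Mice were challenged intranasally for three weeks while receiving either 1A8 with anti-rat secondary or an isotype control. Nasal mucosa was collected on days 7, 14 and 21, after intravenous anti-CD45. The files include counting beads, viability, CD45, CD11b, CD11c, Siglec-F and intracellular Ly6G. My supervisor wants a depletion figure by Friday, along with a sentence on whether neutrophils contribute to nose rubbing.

Three weeks of antibody in nasal tissue is what catches my attention. The nose holds Siglec-F+ and Siglec-F− neutrophils, and prolonged dosing can keep the former down while reducing the latter erratically. A middling total could conceal the near disappearance of one population.

I will gate live, single leukocytes that lack the intravenous label and are positive for CD11b and intracellular Ly6G, since surface Ly6G is masked. Then I will divide them by Siglec-F against a fluorescence-minus-one control. I must make sure the old template does not discard Siglec-F+ or CD11c+ events. My eosinophils are the Siglec-F+ cells lacking Ly6G.

The essential figure shows each subset on each day, with counts and percentages beside the totals. Each gets its own depletion estimate, 100 × (1 − treated mean count / same-day control mean count), and confidence interval. Support for this uneven pattern is thin and labs disagree, so our files must settle whether it holds in allergy.

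If rubbing is unchanged, I cannot dismiss a subset that survived. If it changes, the depleted subset is implicated, though perhaps not alone, because 1A8 targets both.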